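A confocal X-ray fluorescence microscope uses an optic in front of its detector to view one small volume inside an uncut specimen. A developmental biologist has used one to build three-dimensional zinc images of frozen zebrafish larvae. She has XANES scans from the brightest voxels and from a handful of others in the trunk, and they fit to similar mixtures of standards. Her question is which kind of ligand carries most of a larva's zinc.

Let voxel i contain an amount of zinc m_i with normalized spectrum S_i. Absorption adds over atoms, so the larva's spectrum is

S_bulk = Σ(m_i × S_i) / Σm_i.

Every voxel enters this sum, and numerous faint ones can outweigh a few brilliant ones. Yet S_i is readable only when m_i is large enough. The successful trunk scans may therefore belong to the zinc-rich group too, and could match the brightest voxels while a different ligand dominates the sum.

The first and most important task is consequently to obtain S_bulk itself. Illuminate frozen, intact siblings with a wide beam, without the confocal optic. This supplies the whole-larva answer and the proper comparison for the bright voxels.

Next, find out how much of the sum the scans represent. Subtract background and correct for attenuation with depth, so that counts track m_i. Rank the scanned voxels as high, moderate or low on the resulting histogram. Add the counts of all voxels within the scanned range and divide by the total in a representative image, giving w. Splitting the sum into covered and uncovered parts yields, for any species,

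f_bulk = w × f + (1 − w) × f_rest,

where f and f_rest are its fractions in the two parts. Setting the unknown f_rest to zero and then one gives limits of w × f and w × f + 1 − w. Narrowing them means reaching fainter voxels, through longer dwells or pooled weak scans.

Fit both kinds of spectrum against one library on one energy calibration. Cross-check with EXAFS, where Zn–O/N bonds measure roughly 1.96–2.03 Å if tetrahedral and 2.06–2.12 Å if octahedral.

Finally, the first equation implies that representative scans should combine to give S_bulk. If they do, or if w is near one, the concern largely disappears. If they do not, suspect a missing pool or altered samples. The algebra cannot predict the size of the effect in fish, and direct evidence is sparse, so this test matters. Without S_bulk, she should list voxel results with their loadings and declare the larva's overall speciation undetermined.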